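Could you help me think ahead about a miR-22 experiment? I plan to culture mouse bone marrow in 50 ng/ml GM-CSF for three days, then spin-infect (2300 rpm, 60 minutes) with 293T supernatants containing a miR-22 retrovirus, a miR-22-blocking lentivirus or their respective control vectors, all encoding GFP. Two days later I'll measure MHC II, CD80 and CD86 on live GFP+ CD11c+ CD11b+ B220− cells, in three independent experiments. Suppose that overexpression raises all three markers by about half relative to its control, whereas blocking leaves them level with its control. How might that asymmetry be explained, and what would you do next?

GFP reports the presence of a vector's marker, not whether miR-22 has been inhibited. An ineffective blocker would therefore look exactly like a dispensable miRNA. This matters at two days, because reverse transcription, integration and expression use up roughly the first, leaving little time to sequester existing miR-22, restore target proteins and turn over surface markers.

Viral sensing and spin infection can raise all three markers, but each construct has its own vector control. Without a miR-22 effect, both members of a pair should rise together, so infection is an unlikely explanation unless the preparations differ substantially in dose. An uninfected well would show how much background activation occurs.

The staining also averages over a mixed gate, containing dendritic cells and macrophages with lower MHC II. A shift in their proportions could produce a rise of half. Moreover, the retrovirus requires dividing cells whereas the lentivirus does not, so the two arms may sample somewhat different populations, although each internal comparison remains valid.

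The likeliest reading is that extra miR-22 promotes a more mature dendritic phenotype, while blocking is too incomplete or brief to reveal the converse. Alternatively, endogenous miR-22 may contribute little to basal marker expression. Next, verify inhibition with a miR-22 reporter or recovery of a target such as IRF8, since sequestration need not lower the miRNA's qPCR signal. Allow four to five days, test with and without LPS, and separate the subsets using CD115 and CD135. Unchanged markers despite verified inhibition or knockout would support miR-22 being sufficient to raise them but unnecessary under these conditions.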